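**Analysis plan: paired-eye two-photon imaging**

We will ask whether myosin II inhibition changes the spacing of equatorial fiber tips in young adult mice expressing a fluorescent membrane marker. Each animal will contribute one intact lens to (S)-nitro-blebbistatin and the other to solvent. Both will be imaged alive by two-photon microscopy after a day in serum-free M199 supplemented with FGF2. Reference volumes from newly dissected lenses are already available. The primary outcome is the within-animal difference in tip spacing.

**Conditions fixed in advance.** Both lenses will receive FGF2 at 1 ng/mL. Pairing removes variation between animals, but it cannot recover a drug effect that the medium has masked. Concentrations of just 5–25 ng/mL tighten tip packing and further reduce protrusions, so the roughly 100 ng/mL used for explant differentiation is an unsuitable precedent. Omitting FGF2 would deform the hexagonal array. The inhibitor will start at 40 µM, subject to a toxicity check, as fibers become abnormal at 50 µM. DMSO will be matched at no more than 0.2%.

**Baseline acceptance.** Support for these concentrations is mainly qualitative, so we will first register solvent and reference volumes at the fulcrum. Acceptable controls must show smooth hexagons in the youngest fibers and lamellipodia farther posteriorly. Compressed tips with lost lamellipodia will suggest excess FGF2, and spiky hexagons will suggest a shortage. Either finding will prompt a series at 0, 0.5, 1 and 5 ng/mL, followed by repetition at the concentration closest to the reference.

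**Estimation.** We will calculate treated minus control spacing for each mouse and zone, then report mean differences with confidence intervals.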